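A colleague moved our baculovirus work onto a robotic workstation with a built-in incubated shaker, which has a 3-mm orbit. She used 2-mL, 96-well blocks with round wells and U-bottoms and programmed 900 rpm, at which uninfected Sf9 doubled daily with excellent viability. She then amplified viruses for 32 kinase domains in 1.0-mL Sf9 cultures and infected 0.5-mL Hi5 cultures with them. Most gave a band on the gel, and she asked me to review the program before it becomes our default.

The speed was approved using uninfected Sf9, the easiest cells in this workflow to keep suspended. Hi5 are larger, and Sf9 swell after infection. Because sinking speed follows diameter squared, a cell that becomes 25% wider falls about 1.6 times faster. At 900 rpm, both can collect on the bottom, making the virus stocks unreliable as well as the expression results.

I advised her to program 1,200 rpm for every culture step, including amplification. The robot has the same requirement as a standalone shaker with this orbit and these blocks. She should use breathable seals, 27 °C and about 70% humidity, and finish each incubation within about four days.

That speed rests on limited experience, so she should check it with Hi5 and swollen Sf9 at their working volumes. This means inspecting the bottoms as soon as shaking stops and counting the upper liquid before and after resuspension. A rise reveals settling. Once there is no sediment, viability holds, seals stay dry, and titers and yields resemble flask controls, she can save the program.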